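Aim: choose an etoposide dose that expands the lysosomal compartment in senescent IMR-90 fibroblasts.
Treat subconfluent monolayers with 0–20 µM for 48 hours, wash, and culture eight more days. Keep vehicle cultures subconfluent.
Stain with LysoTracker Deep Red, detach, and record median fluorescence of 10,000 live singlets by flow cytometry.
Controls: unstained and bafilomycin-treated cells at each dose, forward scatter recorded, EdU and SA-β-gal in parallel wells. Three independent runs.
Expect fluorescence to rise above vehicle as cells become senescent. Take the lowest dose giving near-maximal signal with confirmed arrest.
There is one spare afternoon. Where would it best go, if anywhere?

A rise in fluorescence after etoposide could come from the autofluorescence that senescent fibroblasts accumulate, or from dye retained outside acidic organelles. The far-red channel reduces the first, and unstained and bafilomycin-treated cells at every dose measure both. Live singlet gating limits contributions from dying cells and clumps. Larger cells will also hold more dye, but a larger cell containing more lysosomes does have an expanded compartment. Size would undermine a claim that lysosomes grow out of proportion to the cell, which this dose selection does not require. Forward scatter gives a rough indication of enlargement, and that is enough here.

A flat response could arise if vehicle cells became crowded and built up lysosomes themselves, but they are kept subconfluent. It could also mean that senescence never developed, which EdU and SA-β-gal would reveal. Eight days without drug allows the phenotype to develop and makes a brief damage response an unlikely explanation for arrest. At low doses, cells that escape could overgrow the arrested ones and pull the median down, but they would incorporate EdU, and that dose would rightly be rejected.

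LysoTracker also depends on acidity, so partial loss of the pH gradient in senescent cells could understate expansion or flatten the top of the curve. That remains a risk for reading the signal as an exact volume. It is much less troubling for picking a working dose, since it would tend to hide an increase, and the chosen dose must show both a strong rise and arrest. Three independent runs will show whether that choice is stable.

Imaging or a second lysosomal marker would describe the phenotype further, but is unlikely to change the dose selected. Leave the afternoon free and run the protocol as written.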